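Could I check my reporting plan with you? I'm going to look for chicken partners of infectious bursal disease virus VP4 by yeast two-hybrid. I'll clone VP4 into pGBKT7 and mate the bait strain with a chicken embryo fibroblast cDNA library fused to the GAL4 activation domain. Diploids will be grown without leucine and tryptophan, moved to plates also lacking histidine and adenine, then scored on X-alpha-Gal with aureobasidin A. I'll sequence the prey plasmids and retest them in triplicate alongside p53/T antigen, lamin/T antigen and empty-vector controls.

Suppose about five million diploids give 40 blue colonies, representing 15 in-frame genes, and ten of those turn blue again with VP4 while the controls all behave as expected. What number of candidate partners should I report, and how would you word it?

Let's follow a partner from the library to the final list. Its cDNA has to be present and in frame, and its product has to fold, reach the yeast nucleus and bind the VP4 fusion. We will leave behind some membrane proteins, rare transcripts and proteins needing avian modifications. VP4 is also a protease, so it might cut a partner and release it. Those losses make the list incomplete without undermining what we recover.

At selection, we need to ask whether VP4 could switch on the reporters by itself. Every diploid carries the bait, so activation strong enough to pass these selections would give widespread growth. We see only 40 blue colonies from five million diploids, and the bait with empty prey vector stays negative. That disposes of bait autoactivation as an explanation.

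Next, 40 colonies become 15 in-frame genes as we discard out-of-frame inserts and merge repeats. A colony could still be blue because of a yeast mutation, a second library plasmid or a prey that activates the reporters without VP4. Retesting the isolated plasmids in fresh yeast deals with the first two, and pairing each prey with empty pGBKT7 deals with the third. We read your empty-vector controls as including those pairings, and they behave as expected. Five genes fail to repeat, leaving ten that depend reproducibly on the bait.

So we report ten candidate partners. We could write: "A yeast two-hybrid screen of approximately five million diploids from a chicken embryo fibroblast cDNA library yielded 40 positive colonies representing 15 in-frame genes. Ten reproducibly activated the reporters with VP4 in triplicate retests, but not with empty bait vector, and were designated candidate VP4-interacting proteins. Their association with VP4 in chicken cells remains to be confirmed."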